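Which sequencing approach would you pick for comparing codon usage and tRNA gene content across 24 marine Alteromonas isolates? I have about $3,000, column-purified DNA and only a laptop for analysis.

I would send all 24 to a service offering Oxford Nanopore bacterial genome sequencing with assembly included. At roughly $100 to $120 each, that comes to $2,400 to $2,900, though you should confirm current prices. Ask for R10.4.1 chemistry, super-accurate basecalling, at least 50x coverage (about 250 Mb per isolate) and the raw reads.

Long reads matter because tRNA genes often sit in tandem arrays or within repeated rRNA operons, which short-read assemblies can collapse or lose entirely, giving undercounts that extra coverage will not fix. Codon usage comes out well with either technology.

Column-purified DNA is usually long enough. Check that it runs mostly above 10 kb on a gel, quantify by Qubit, and expect to supply about 1 microgram. Send two or three samples first, since Alteromonas polysaccharide can carry over and reduce yield.

Your laptop can handle the rest. Run tRNAscan-SE in bacterial mode, call genes with Prodigal or Bakta's light database, and calculate codon usage with coRdon or CodonW. Use identical settings throughout, exclude partial genes and pseudogenes, and analyse ribosomal protein genes separately as a highly expressed set.

Spend any remainder on repeats or Illumina polishing of assemblies with excess frameshifts. PacBio HiFi is an excellent alternative if a core can fit all 24 within budget. Illumina alone makes sense only if you can forgo exact copy numbers, and even an anticodon can appear absent if all its genes lie in lost repeats. Paired reads may lose fewer, but check any apparent absence by mapping the raw reads to a closed relative.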